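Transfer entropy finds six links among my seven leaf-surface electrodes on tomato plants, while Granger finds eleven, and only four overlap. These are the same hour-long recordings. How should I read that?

Read the four shared links as your best candidates and the other nine as unresolved. Disagreement is normal with these methods. Seven electrodes give 42 possible directed links, so unrelated lists of six and eleven would share one or two by chance. Four is better than that, but both methods can be fooled by the same artefact.

The seven Granger-only links most likely reflect statistical power. For linear Gaussian signals the two measures are equivalent, but transfer entropy needs much more data, and an hour holds few independent examples of slow plant potentials. Some could also be false positives from drift or a poor model order. The two found only by transfer entropy might be nonlinear, but uncorrected testing at 0.05 would itself give about two false links per method.

The quickest way to sort this out is to rerun transfer entropy with a Gaussian estimator, matching Granger's lags, conditioning on the other five electrodes in both, and applying the same surrogates and false discovery correction. They should then agree almost exactly, and if they don't, the pipelines differ. Switch back to your original estimator and plot the two sets of scores against each other. Similar rankings mean that the disagreement is mostly about thresholds. Detrend and downsample to suit your signals first, since the lags must cover travel times that can run from seconds to minutes.

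If the rankings differ and Granger stays much denser, consider nonlinear coupling. A linear model may use other electrodes as proxies for inputs it can't represent, creating false links elsewhere that pass surrogate tests. This doesn't happen in every system, so check both methods on simulated networks with linear and nonlinear couplings, matching your recordings' length and spectra.

Then ask whether the surviving links are biological. A shared reference electrode, or light and temperature changes reaching leaves at different times, can produce links in both methods. Be suspicious of near-zero delays, and of links that disappear when you remove one large event. Trust those that recur in both halves of a recording and across plants.

Next time, log light and temperature and record from a second, separately potted plant, since links between plants expose your false positives. Finish by wounding one leaf, which gives you a known source to check both methods against. If the networks remain unstable, report the arrival order and delays of that response.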